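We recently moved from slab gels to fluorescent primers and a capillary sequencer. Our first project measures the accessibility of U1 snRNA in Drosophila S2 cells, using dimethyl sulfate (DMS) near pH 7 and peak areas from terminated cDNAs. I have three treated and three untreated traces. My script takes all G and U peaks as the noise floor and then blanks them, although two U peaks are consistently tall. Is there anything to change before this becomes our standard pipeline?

Yes, estimate background from the untreated traces and stop blanking those peaks. A capillary detects the same reverse transcription stops as a gel, and a repeatable DMS-dependent stop at U in cellular RNA may reveal pseudouridine. Counting it as noise both hides it and inflates your baseline.

Have the script report reproducible G and U peaks in a separate color, masking them only when it exports folding restraints. Check your two against annotated U1 modifications.

Next, react about 30 micrograms of DMS-free total RNA with 0.17 M CMCT, a carbodiimide, in denaturing urea-bicine-EDTA near pH 9 (10 minutes, 37 °C). Precipitate, then strip ordinary G and U adducts in 50 mM sodium carbonate, 2 mM EDTA, pH 10.4 (four hours, 37 °C). Run extensions alongside a sample without CMCT. Matching CMCT-dependent peaks indicate probable pseudouridines, while a peak seen only with DMS may reflect local structure.

The evidence is limited and labs disagree, so run this validation before automating any labels. Do not assume it transfers to mutational readouts.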